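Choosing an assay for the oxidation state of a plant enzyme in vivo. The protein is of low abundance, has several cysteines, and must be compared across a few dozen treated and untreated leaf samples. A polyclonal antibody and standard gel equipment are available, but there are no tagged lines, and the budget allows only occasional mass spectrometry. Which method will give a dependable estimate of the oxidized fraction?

I would use a thiol alkylation mobility shift assay, read by western blot. Oxidized and reduced forms appear in the same lane, so their ratio is independent of loading.

1. Freeze leaves instantly under treatment conditions, grind into cold 10% TCA to stop thiol exchange, and wash with acetone.
2. Block free thiols with 50 mM NEM in 2% SDS, 6 M urea, 100 mM Tris, pH 7, for an hour, then precipitate.
3. Reduce with 20 mM DTT for 30 minutes, precipitate and wash thoroughly.
4. Label with 5 mM MM(PEG)24 maleimide in the same buffer for an hour. Each originally oxidized cysteine adds about 1.2 kDa, often appearing larger.
5. Blot and divide shifted signal by total signal, using unsaturated exposures and at least three biological replicates.

Pilot this with a sample reduced before blocking, which should not shift, and an unblocked sample, which should shift fully. Run known mixtures too, because PEG can impair transfer and antibody binding, and confirm band identity with a knockout if available.

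AMS interferes less and suits small proteins, while 5 kDa PEG maleimide resolves large ones better. If the signal is too weak or the ladder unreadable, capture the newly reduced thiols on resin and compare bound with input. Save mass spectrometry for identifying the responsive cysteines.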